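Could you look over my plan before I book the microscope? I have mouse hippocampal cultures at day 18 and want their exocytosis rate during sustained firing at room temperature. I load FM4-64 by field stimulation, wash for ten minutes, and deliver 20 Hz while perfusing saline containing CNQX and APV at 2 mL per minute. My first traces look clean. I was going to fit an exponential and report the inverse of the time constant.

Change the perfusate first, by adding a β-cyclodextrin dye scavenger that stays there while you stimulate. Even brisk flow clears only dye that is free in solution. FM4-64 clings to fused membrane and can ride back into the terminal, giving a clean trace that is too slow. If each fusion sheds half its dye, you will report about half the real rate.

1. Add Advasep-7 or Captisol, initially at about 1 mM, to your wash after loading.
2. Put the same concentration in the reservoir with your CNQX and APV, and run it during the baseline and all destaining. Washing with it alone merely improves background.
3. Acquire a few minutes without stimulation. Exclude runs that fall faster than about 1.5% per minute, bearing in mind that screening single boutons this way preferentially removes faint ones.
4. Close each run with 100 seconds at 20 Hz. Subtract the leftover signal and scale the baseline to one.
5. For each 20-second window, divide the loss per second by the fluorescence at its start. Use your exponential only if those values hold steady.
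6. Verify clearance, because the evidence across labs is mixed. On sister coverslips, measure FM4-64 without scavenger, FM4-64 with it, and FM2-10 with it. The last two should agree even though FM2-10 dissociates about thirty times faster. If FM2-10 leads, improve clearance before interpreting anything.
7. Give a short train and compare the resting levels on either side. The fraction lost per second of stimulation should be close to that early in a long train.

Expect a nearly exponential decline with a time constant around 30 seconds. Describe it mainly as reserve vesicle recruitment, since the readily releasable pool is spent within seconds and the curve says little about release probability. Do not pool your first traces with the new ones.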